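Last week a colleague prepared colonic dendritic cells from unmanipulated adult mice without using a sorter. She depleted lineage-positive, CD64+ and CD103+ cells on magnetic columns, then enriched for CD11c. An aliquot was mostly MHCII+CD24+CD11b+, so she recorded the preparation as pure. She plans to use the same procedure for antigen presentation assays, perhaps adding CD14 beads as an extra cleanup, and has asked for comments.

Stain the product for CD14 and CD26 together before calling it pure. Columns share the weakness of conventional gates: atypical colonic macrophages escape depletion because they lack CD64, as well as F4/80, CD88 and CX3CR1. Typically, close to a third of the CD64−CD24+CD103−CD11b+ population carries CD14, comprising those CD26− macrophages and genuine CD26+ dendritic cells. Her proposed CD14 beads would pull out both.

She should skip those beads and finish on a sorter, keeping the CD14−CD26+ and CD14+CD26+ cells for her assays and setting CD14+CD26− cells aside.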